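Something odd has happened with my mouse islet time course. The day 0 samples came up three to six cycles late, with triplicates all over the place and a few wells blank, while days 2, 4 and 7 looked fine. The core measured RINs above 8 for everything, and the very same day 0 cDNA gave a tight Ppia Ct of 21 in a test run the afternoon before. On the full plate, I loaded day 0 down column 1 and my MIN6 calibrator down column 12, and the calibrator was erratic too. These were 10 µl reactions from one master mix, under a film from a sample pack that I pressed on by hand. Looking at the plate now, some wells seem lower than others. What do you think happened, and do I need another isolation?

Your outer wells almost certainly evaporated under a poorly sealed film, and you don't need another isolation. Two unrelated samples failed on opposite edges, some wells are visibly low, and the good RINs and tight Ppia of 21 show that your day 0 material was sound.

To confirm, spin the plate and compare levels against the Cts. Low wells concentrated around the rim point to the seal. If they're scattered or follow one pipette channel, suspect short dispensing and check the tip fit.

For the rerun:

- Use the optical film recommended for your instrument. Press it down with an applicator, especially along the edges, and add a compression pad if your machine requires one.
- Keep samples in the inner wells, and spread time points and calibrator across columns.
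- Go to 20 µl if it's a 96-well plate, and spin before running.

Repeat all four time points together, since your baseline and calibrator were both affected. If you need several plates, split them by gene.

If cDNA is scarce, first run MIN6 with Ppia in edge and center wells. They should agree within about 0.3 cycles. If the edges still lose volume with good film, have the heated lid checked. If day 0 alone stays late in well-sealed inner wells, make fresh cDNA for the whole series from your stored RNA.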